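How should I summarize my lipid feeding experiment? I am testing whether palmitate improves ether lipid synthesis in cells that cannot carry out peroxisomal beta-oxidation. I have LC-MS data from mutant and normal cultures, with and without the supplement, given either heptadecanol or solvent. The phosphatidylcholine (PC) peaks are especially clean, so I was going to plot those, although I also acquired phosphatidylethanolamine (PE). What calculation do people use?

Base your conclusion on background-subtracted PE(O-39:7), and show PC(O-37:4) only as a separate, supporting result. However clean the peaks, ether PC can sit unchanged in a mutant whose ether PE synthesis palmitate has almost entirely repaired. It also falls substantially in normal cells given palmitate. Merging the classes won't help, since that mutes the mutant's improvement and drags down your control.

For each sample, work out (marker area / class standard area) × standard amount / mg protein, with PE(14:0/14:0) and PC(14:0/14:0) as the respective standards. Take away the corresponding no-heptadecanol value and label the axis in arbitrary units. Plot all four groups. Rescue means that the mutant's PE goes up against its own baseline, and the two normal groups show how complete it is.

Make sure your markers are strong and build up over labeling time, and that the remaining labeled ether PEs tell the same story. The split between classes is known only from limited HeLa work, so see whether your two plots bear it out.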